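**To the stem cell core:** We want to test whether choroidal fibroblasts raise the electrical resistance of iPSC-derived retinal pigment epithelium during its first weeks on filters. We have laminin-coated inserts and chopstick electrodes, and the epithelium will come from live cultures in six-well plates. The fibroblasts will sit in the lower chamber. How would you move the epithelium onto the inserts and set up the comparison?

**Reply:** The transfer will break up a living sheet whose performance then becomes your reference. When preparation harms cells, and one group copes better than another, the harm fails to cancel and shows up as a treatment effect. Certain yeast mutants, for example, die during routine dilution in saline, probably from osmotic shock. If a pretreatment alters that loss, its apparent effect on stress survival is distorted.

If fibroblasts help your epithelium recover from dissociation, you would overestimate their influence on a healthy barrier. That is only a suspicion for retinal cells, but it happens with iPSC-derived brain endothelium. Replating those cells without ROCK inhibitor can halve resistance, and pericytes bring it back, mimicking induction. They need 10 µM Y-27632 for the first 24 hours, whether fresh or thawed.

We would borrow that dose for a pilot. Dissociate one pool, and seed half with inhibitor and half without. After 24 hours, change both chambers to drug-free medium, then place half of each set over fibroblasts. Follow resistance on duplicate filters from three differentiations. If fibroblasts merely lift untreated layers to the level reached with inhibitor alone, report rescue, and use inhibitor-plated monocultures as your control thereafter.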